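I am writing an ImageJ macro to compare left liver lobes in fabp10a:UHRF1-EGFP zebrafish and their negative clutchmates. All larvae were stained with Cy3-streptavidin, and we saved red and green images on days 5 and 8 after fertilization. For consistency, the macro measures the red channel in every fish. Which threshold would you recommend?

No threshold will make that comparison fair. UHRF1 livers stop staining with streptavidin by about day 7, although the tissue remains and clutchmates still stain. Your macro could therefore assign zero area to a real liver.

First outline your day 5 transgenics separately in green and red. If the paired areas agree, with uncertainty well below the difference you care about, measure green in transgenics and red in clutchmates on both days. If they disagree, switch to histology. Verify a few day 8 outlines anatomically, since early agreement may not persist.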